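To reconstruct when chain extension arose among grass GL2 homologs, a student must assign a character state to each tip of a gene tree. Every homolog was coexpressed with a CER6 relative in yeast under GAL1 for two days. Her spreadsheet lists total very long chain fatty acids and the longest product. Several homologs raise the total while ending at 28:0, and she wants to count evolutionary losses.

Start from what produces a positive entry: the protein must be capable of extension, the culture must permit it, and the instrument must detect it. A negative can reflect failure of any condition. Since galactose induction can conceal extension by maize pairs, counting negatives may invent losses.

It follows that conditions must vary before states are assigned. Express each pair from GPD in wild-type diploid yeast, on glucose for 72 hours. Check sensitivity with standards, and score extension for longer products missing from vector-only and both single-gene cultures. Repeat in another diploid, keeping remaining negatives tentative, since other grasses may need different conditions.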